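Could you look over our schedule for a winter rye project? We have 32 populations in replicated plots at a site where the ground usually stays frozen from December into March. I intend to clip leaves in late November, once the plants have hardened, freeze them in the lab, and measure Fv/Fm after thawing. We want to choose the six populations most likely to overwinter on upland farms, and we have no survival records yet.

Move the clipping to February, after weeks of frost and before growth restarts. In wheat and triticale, freshly hardened leaves predict survival poorly, and Fv/Fm is an inconsistent guide. Applying this to rye is an extrapolation, so verify your six against some low scorers by whole-plant freezing and regrowth.

Bag ten undamaged leaves per population with ice. In darkness, cool from 0 to −18 °C, hold four hours, and rewarm to 2 °C, ramping at 1.5 °C per hour. After 30 dark minutes at room temperature, apply a saturating pulse and record Fo, F300 (300 µs), FJ (2 ms) and Fm.

Compute VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Favor populations with high trapping, T = Fo(1 − Fo/Fm), high electron transport, T(1 − VJ), and high reaction-center densities, R = T × VJ/Mo and R × Fm/Fo.

You can screen the run without survival records. Across population means, all four should correlate negatively with dissipation, Fo − T. If any does not, suspect incomplete acclimation and clip again later.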